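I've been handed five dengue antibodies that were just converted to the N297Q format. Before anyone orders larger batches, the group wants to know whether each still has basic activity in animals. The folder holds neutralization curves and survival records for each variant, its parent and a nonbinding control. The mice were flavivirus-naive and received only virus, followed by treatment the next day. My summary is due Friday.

Could the model be making a good antibody look bad? That can happen when mouse immune serum drives the disease, because a candidate that loses to mouse antibodies may still compete well against human ones. I would then want human serum before rejecting anything.

These animals had no immune serum and no earlier infection, so there is no competing repertoire to match. I'll compare each variant's survival with its parent's and the control's, as usual, and report which remain active. That answers Friday's question, although it won't rank them for enhanced disease.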